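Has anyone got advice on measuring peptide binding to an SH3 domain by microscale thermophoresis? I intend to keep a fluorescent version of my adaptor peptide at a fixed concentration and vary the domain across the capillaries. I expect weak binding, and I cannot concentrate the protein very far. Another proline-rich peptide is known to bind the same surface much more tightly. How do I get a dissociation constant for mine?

A thermophoresis curve arises because free and bound fluorescent molecules respond differently to local heating. The signal follows the fraction of labeled peptide that is bound, so a weak tracer with limited protein gives only the start of a curve. Labeling has also been found in practice to make some soluble peptides insoluble.

You can measure your peptide without labeling it. Put the dye on the tighter proline-rich partner, check that it stays dissolved, and titrate the domain to obtain its dissociation constant. Next, fix the domain at roughly half-maximal binding and vary your unlabeled adaptor peptide. Displacement should move the signal back toward the free-tracer value.

Swapping tracers is established with a polarization readout, for the yeast peptides Mif2 and Ame1, so your instrument and pair need their own test. Run a nonbinding peptide over the same range. If only your adaptor gives a sigmoidal return, fit a competition model, report the affinity as indirect and approximate, and include the adaptor as the positive control in subsequent runs.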